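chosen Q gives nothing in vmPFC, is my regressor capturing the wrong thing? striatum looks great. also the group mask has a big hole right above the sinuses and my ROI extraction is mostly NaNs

Your regressor is probably fine. The hole and the NaNs mean that most of vmPFC was never tested, almost certainly because of susceptibility dropout above the sinuses. The group mask typically keeps only voxels present in everyone, so a few bad participants can remove the whole region.

Overlay the ROI on each person's mean EPI and first-level mask. If there is signal but the mask excludes it, rerun the first levels with a lower threshold. In SPM, drop it from 0.8 to about 0.2 and add an explicit brain mask. If only a few people lack signal, average the valid ROI voxels per person and exclude by a coverage rule set beforehand, say under 50%. Never replace NaNs with zeros, and check temporal SNR in any recovered voxels.

If the EPIs are dark there in most people, that signal is gone. Fieldmap correction can fix displacement but cannot restore it. Report vmPFC as inadequately covered and go with the striatal result. For future scans, pilot slices of about 2 mm, a tilt of roughly 30 degrees from AC-PC, and a TE of 20 to 25 ms at 3T, or use multi-echo.

Revisit the regressor only if well-covered vmPFC still shows nothing, in which case try chosen minus unchosen Q, timed to option onset.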